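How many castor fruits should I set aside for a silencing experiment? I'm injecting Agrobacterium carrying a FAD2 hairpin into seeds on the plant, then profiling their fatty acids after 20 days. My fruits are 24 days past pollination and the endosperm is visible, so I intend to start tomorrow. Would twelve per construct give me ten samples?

You would probably get none. Castor seeds injected between days 20 and 30 almost always abort over the following 20 days, even if they look fine at first. Wait until yours are around 40 days old. Oil production is at its fastest then, so the hairpin still has plenty to act on.

Keep the suspension at an optical density of 0.2 and pierce each seed a second time as a vent. You should still budget for losing 50–60%, so treat at least 25 fruits per construct, plus extras for survivors that don't express it.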